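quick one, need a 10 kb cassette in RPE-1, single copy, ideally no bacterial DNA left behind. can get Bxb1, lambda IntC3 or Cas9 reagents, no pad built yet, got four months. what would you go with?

I'd use Cas9 to put a small pad into AAVS1, then Bxb1 cassette exchange for the 10 kb. Flank the pad's marker with attP-GT and attP-GA, and your cargo with the matching attB sites, so a complete exchange leaves the backbone out.

Budget three weeks for cloning, six for a verified single-allele pad clone and six for exchange and validation, which leaves little slack. Nucleofect Cas9 RNP with a donor carrying roughly 800 bp arms. For exchange, start with 3 µg donor and 1 µg Bxb1 plasmid per million cells, and select from day three using a promoterless marker driven by the pad. A fluorescent marker on the backbone lets you sort out incomplete exchanges and random integrants. Confirm both junctions, one copy by ddPCR and no backbone.

Use blasticidin or G418, since standard hTERT RPE-1 is hygromycin resistant and tolerates puromycin.

Direct Cas9 knock-in saves a cloning round if you only ever need this one line, but 10 kb HDR is inefficient in RPE-1, so I'd treat it as a parallel attempt. IntC3 makes more sense if someone nearby already makes the minicircles you'd need to keep it backbone-free.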